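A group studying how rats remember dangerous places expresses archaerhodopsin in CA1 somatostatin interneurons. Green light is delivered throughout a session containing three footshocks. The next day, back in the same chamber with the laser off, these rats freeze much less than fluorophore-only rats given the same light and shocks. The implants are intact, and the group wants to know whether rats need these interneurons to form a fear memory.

**1. Does the low freezing establish failed learning?**

No. Silencing disinhibits some principal cells, probably favoring their recruitment into the memory. Natural cues may then fail to retrieve a memory that emerges when the interneurons are silenced again.

**2. What should the group run next?**

They should test without shocks in both the training chamber and a distinctly novel one, counterbalancing the order. Each test has two minutes off, three on at the training settings, and two off. They compare percent freezing during light minus the first off period with the same change in controls. Opsin rats shocked without light should show no rise. Both chambers matter because somatostatin silencing can evoke freezing somewhere new, while other manipulations may restore it only where training occurred.

**3. What would a reversible rise confined to rats silenced during the shocks mean?**

In either chamber, it would show that a fear memory formed but is poorly retrieved by natural cues. The evidence comes from mice and varies between labs, so the group must check it in its own rats.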